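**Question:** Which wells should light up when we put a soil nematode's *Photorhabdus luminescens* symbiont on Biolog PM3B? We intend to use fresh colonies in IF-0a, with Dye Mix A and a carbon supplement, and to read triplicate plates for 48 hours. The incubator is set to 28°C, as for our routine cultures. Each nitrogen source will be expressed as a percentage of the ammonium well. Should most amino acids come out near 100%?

**Best answer:** People often worry about overheating this species, but 28°C suits it well.

Your design borrows two defaults from other organisms: a supposedly neutral medium and a supposedly universal reference. If an organism does poorly in the medium, every response sinks. If it also cannot use the reference, each result is divided by little more than background, and the ratios become meaningless.

Both defaults are doubtful here. IF-0a is reported to inhibit *Photorhabdus* growth and respiration, and the strains examined couldn't use inorganic nitrogen. This is one laboratory's observation, and it remains unexplained. I would expect weak curves throughout, with ammonium near the negative control. You could miss usable amino acids while assigning huge percentages to trivial signals.

Change the fluid to modified M9 without ammonium, containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8. Add 1× dye and 20 mM D-mannose as the carbon source. Casamino Acids, which carbon plates need at 0.05%, must stay out because they would put nitrogen in every well. Test glutamine or glutamate against no nitrogen to establish a positive control. Then drop the ammonium percentages, and count a source only when its replicate curves consistently exceed the negative control.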